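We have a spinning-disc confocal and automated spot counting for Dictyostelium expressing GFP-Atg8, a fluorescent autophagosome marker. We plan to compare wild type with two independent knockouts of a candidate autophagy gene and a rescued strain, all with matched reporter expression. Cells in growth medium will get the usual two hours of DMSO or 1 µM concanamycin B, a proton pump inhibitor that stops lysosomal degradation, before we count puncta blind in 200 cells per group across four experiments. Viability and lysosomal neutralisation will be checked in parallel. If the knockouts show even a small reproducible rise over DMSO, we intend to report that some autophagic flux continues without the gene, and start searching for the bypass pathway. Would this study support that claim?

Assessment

The inference depends on concanamycin changing only the removal of puncta. Their number reflects both formation and loss, so a rise demonstrates ongoing degradation only if formation stays the same and the spots remain equally detectable.

DMSO is matched between groups, and the viability checks should catch gross toxicity, so neither troubles me much. GFP-Atg8 can join protein aggregates in autophagy mutants, but with matched expression, a steady background of aggregates would appear in both treatments and subtract out. Neutralisation also restores the fluorescence of acid-quenched GFP. That could inflate counts, although reporter inside an acidic compartment would at least have been delivered there somehow.

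The larger difficulty is that Dictyostelium in growth medium feeds by engulfing liquid and digesting it in acidic compartments. Blocking the proton pump therefore cuts into its food supply. Fewer amino acids should mean less TORC1 activity and more autophagy initiation, and two hours is ample for a starvation response. The same pump powers the contractile vacuole, so osmotic stress may add another stimulus.

Now suppose our knockout can recruit Atg8 to early structures but can never finish or deliver them. Its flux is zero, yet the drug would prompt it to start more structures, which would stall and accumulate. We would see a small, reproducible rise in both knockouts, with normal behaviour in the rescue, good viability and confirmed neutralisation. Every planned control would pass, and counting more cells would only make the misleading difference more convincing.

As designed, then, the study would not support residual flux. I am confident that the result would be ambiguous, though less sure how much induction we would actually get. Before searching for a bypass, we should test delivery without concanamycin, using release of free GFP from a cytosolic cargo such as GFP-PgkA, and run an atg1 null through both assays as a reference for blocked autophagy. Cargo processing clearly above that reference would give us a reason to start looking.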